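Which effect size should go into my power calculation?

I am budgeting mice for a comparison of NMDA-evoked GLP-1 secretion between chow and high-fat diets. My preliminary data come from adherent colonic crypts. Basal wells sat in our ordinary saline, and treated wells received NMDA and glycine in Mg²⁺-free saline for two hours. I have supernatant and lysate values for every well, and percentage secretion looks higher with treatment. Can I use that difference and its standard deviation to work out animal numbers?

Best answer: Do not use either number yet. Established crypts can come off the plate rapidly in Mg²⁺-free saline, even with calcium present and even if the buffer suits GLUTag cells. Only your treated wells faced that risk. Since percentage secretion is 100 × supernatant / (supernatant + lysate), losing half the lysate turns 5% into about 9.5% without any extra release. Uneven loss would distort your standard deviation too.

This concern rests on unquantified experience from a single laboratory, so verify it as you rebuild the estimate.

1. Examine the raw hormone amounts. Smaller lysates and lower totals in treated wells suggest cell loss. Check any photographs you took.
2. Restore 1.2 mM MgCl₂ to all washes, and make it your stimulation default.
3. Run spare wells through the complete procedure with incubations at 1.2, 0.6, 0.3 and 0.1 mM Mg²⁺. Count attached crypts in identical fields before and afterwards. Measure LDH leakage, basal secretion and the forskolin/IBMX response, then select the lowest concentration that performs like 1.2 mM. Do this for both diets.
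4. Estimate the unblocked fraction using the neuronal approximation 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), in mM and mV. At −60 mV and 0.3 mM it is about 22%, so a missing response would not prove the receptors absent.
5. If the crypts tolerate no reduction, try modest KCl depolarization. Give controls the same KCl, because it stimulates secretion itself.
6. Repeat the comparison with identical Mg²⁺ and glycine in basal and NMDA wells. Recheck attachment, spin supernatants to remove floating cells, and distrust increases accompanied by cell loss or reduced total hormone.
7. Estimate variability from independent mouse preparations under those conditions, and power for the smallest diet difference that would matter biologically.

Otherwise, you could spend your mice comparing how well two sets of crypts stick to a plate.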